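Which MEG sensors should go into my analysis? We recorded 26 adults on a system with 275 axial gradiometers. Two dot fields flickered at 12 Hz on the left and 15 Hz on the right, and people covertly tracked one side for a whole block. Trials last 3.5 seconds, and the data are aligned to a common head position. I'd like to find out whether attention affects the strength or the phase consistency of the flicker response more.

The usual first move is to average both conditions and keep the sensors with the biggest response. That isn't circular, but it presumes that attention only turns up a fixed pattern. A response can peak contralateral to its dot field while the attention effect lies ipsilaterally, outside your selection. The evidence is limited and comes from EEG, but the same presumption is at stake in MEG. Contralateral effects occur too, so use a cluster-based permutation test across the helmet.

1. Remove the opening 0.5 seconds. Detrend and Fourier transform the last three seconds, which fit complete cycles of both rates.

2. For every sensor, condition, and rate, take the trials' complex coefficients F. Evoked power is |mean(F)|², and inter-trial coherence is |mean(F/|F|)|.

3. Make four attended minus unattended maps per person, one for each combination of field and measure.

4. Build neighbours from your helmet layout, including links over the midline.

5. Calculate paired t-values, retain those with p < .05, and add up adjoining ones that share a sign. Multiply each person's entire map randomly by +1 or −1, recluster, and store the largest absolute sum. Do this at least 1,000 times. An observed cluster's p-value is the fraction of stored values at least as large as its absolute sum. Require p < .0125 to cover your four tests.

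6. Compare strength with consistency using (attended − unattended)/(attended + unattended) on cluster averages, taking the square root of power first. Choose each person's sensors from everyone else's data so that selection doesn't exaggerate the ratio.

Then view both conditions beside their difference. A displaced difference suggests that the pattern changed shape, although clusters won't give you precise edges or generators. Also inspect the bins around 12 Hz. Spontaneous alpha is greater on the attended side, whereas a driven effect should form a narrow peak at the tag.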